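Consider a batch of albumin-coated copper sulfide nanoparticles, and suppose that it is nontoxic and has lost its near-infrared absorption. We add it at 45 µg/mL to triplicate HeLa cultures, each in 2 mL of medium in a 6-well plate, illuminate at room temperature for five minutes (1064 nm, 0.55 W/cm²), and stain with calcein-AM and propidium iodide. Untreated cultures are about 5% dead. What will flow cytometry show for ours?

With the particles neither toxic nor absorbing, any additional death would have to come from the light or the handling. The beam delivers 0.55 W/cm² for 300 seconds, or 165 J/cm², but most of that passes straight through. Two millilitres in a well of about 9.6 cm² forms a layer roughly 2 mm deep. Water absorbs roughly 0.12 to 0.15 per centimetre at 1064 nm, so the medium retains about 3% of the energy, or 5 J/cm².

Even with no heat loss, that warms the medium by only about 5 to 6°C, and clear polystyrene adds little. Starting at room temperature, the cells would reach around 30°C, whereas killing within five minutes requires temperatures in the upper forties or beyond. Heating would need to be about four times greater to matter. Direct photodamage is also unlikely, because cells absorb these low-energy photons weakly and the irradiance is far too low for multiphoton effects.

The cells then pass through harvesting and staining. Discarding the medium would lose floating dead cells, while harsh trypsinisation would create some propidium-positive ones. Either might shift the result by a few percentage points, but pooling floating and attached cells and handling all samples alike keeps the comparison fair.

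Flow cytometry should therefore show about 95% calcein-positive, propidium-negative live cells and about 5% dead cells, essentially indistinguishable from the untreated cultures.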